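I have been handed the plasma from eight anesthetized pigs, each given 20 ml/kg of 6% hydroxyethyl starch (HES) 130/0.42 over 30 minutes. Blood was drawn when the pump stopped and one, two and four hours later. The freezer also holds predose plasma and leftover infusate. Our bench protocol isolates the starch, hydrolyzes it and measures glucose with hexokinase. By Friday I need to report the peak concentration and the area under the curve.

These readings will come from unsubstituted glucose alone. Pigs probably clear lightly substituted starch first, and most of the resulting rise in substitution is over before the pump stops. Even my peak sample therefore won't match infusate standards.

I'll split each hydrolysate, standards included, between hexokinase and o-toluidine, which also detects substituted glucose, and report o-toluidine throughout. I expect it to run roughly 15–30% higher from the first draw through four hours. To check agreement, I'll spike ice-cold predose plasma and process it immediately. Rescaling at the peak would erase a real difference.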